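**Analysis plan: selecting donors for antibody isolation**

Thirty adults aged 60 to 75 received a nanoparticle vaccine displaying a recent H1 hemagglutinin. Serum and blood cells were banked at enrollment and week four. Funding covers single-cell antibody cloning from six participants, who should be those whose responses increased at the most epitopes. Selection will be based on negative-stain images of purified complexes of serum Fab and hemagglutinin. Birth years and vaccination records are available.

Both visits will be mapped separately on vaccine hemagglutinin and on older hemagglutinins matching each participant's likely exposures. Participants will be ranked by distinct sites that appear or increase over the same antigen's baseline, combined across antigens.

Ranking on vaccine hemagglutinin alone could exclude good donors, because antibodies recalled through avidity may dissociate from it as Fabs during purification while remaining on an older strain. As this effect is poorly documented, sites found only on older antigens will be checked by paired-serum competition before selection.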